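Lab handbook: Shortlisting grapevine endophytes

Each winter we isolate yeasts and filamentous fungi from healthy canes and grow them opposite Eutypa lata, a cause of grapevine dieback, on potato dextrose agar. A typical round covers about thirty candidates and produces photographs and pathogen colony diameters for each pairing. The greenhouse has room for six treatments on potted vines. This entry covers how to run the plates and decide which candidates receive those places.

A colony's diameter records how far its hyphae advanced, and it stays the same if they later die. A candidate that slowly lyses Eutypa can therefore leave a wide, dead colony, while another leaves a narrow, healthy one. We select on recovery as well as size.

1. **Use two or more Eutypa strains, with at least three plates per pairing.** Lethality toward one strain may not extend to another.
2. **Run Eutypa alone and beside a known non-antagonist.** Even an inactive neighbor can reduce growth by roughly a quarter, so measure your own baseline. Add Eutypa against itself when screening filamentous candidates.
3. **Measure before controls reach the edge,** after which differences shrink. Inhibition is 100 × (C − T)/C, where C is the diameter alone and T the diameter in coculture. Look for fading mycelium at about ten days, which may indicate lysis.
4. **Replate pathogen mycelium from every dish.** Cut equal plugs at a fixed position away from the candidate and place them on fresh agar. Never skip controls or weak inhibitors, because diameter cannot tell you where the killers are.
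5. **Score when control plugs have grown well,** allowing about two weeks for slow strains. Vitality is 100 × treated regrowth/control regrowth, with the plug excluded. Zero points to killing, and values near 100 indicate temporary suppression.
6. **Check replicates and record which organism grew.** Flag any candidate carried over, as it may keep living Eutypa from emerging.
7. **List both scores for each strain.** First choose candidates that stop or greatly reduce regrowth of at least one strain and beat baseline inhibition on the others. Then add other killers and strong reversible inhibitors. No weighting is validated. When all plugs recover normally, rank by inhibition across strains.
8. **Identify finalists and review their safety.** Aggressive killers can be plant pathogens themselves.
9. **Test both types on vines, preferably against a natural, mixed pathogen population.** Killers are not proven to protect better, and agar cannot reveal induced host resistance.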